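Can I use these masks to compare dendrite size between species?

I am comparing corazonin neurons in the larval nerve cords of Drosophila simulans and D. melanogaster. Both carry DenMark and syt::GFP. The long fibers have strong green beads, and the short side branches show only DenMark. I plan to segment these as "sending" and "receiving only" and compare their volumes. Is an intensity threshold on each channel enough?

Your green image forms wherever vesicles carrying the tagged protein accumulate. In peptide-producing neurons, these can be predominantly dense-core vesicles, so you may be thresholding corazonin stores. A side branch releasing classical transmitter from small clear vesicles could stay dark however strong the beads are. No threshold will fix that.

Before naming the masks, do the following in each species:

1. Outline individual cells with a membrane label to separate overlapping fibers.
2. Image nsyb::GFP in additional larvae, and stain for corazonin alongside each vesicle reporter.
3. Classify branches with DenMark and nsyb::GFP but no corazonin as probably both receiving and sending. Reserve "receiving only" for DenMark branches lacking peptide and both reporters. Give peptide-rich regions their own mask.
4. Verify the doubtful branches with immunogold electron microscopy on serial sections. Look for a postsynaptic thickening faced by a clear-vesicle cluster or dense bar, even without a T-bar.

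Evidence for this bias comes from just one cell class, so your branches could really be pure dendrites. If syt::GFP is your only vesicle reporter, call them "DenMark-positive" and leave their output undetermined.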